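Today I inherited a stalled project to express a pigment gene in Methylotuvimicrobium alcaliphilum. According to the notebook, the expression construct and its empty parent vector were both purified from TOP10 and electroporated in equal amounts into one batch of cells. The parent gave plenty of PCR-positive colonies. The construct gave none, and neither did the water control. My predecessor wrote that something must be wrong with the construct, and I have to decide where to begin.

Before accepting that reading, I should ask whether the two tubes differ in some way unrelated to the insert. In this organism, a sound plasmid can fail simply because it was grown in E. coli without Dcm methylation, or without both Dam and Dcm. That would be my concern if the construct had come from BL21 or INV110. Both tubes came from TOP10, though, and it supplies both marks. The comparison is fair, and my predecessor's reading stands.

The parent's success also tells me that the cells, pulse and backbone work. I will therefore troubleshoot the construct in the ordinary way. First I will remeasure its concentration and run a diagnostic digest. Then I will sequence the whole plasmid, looking closely at the replication region, marker and insert. If it is correct, I will make a clean preparation from TOP10 and repeat the electroporation with the same two controls, checking any colonies by PCR. Should it fail again, I will try a weaker promoter in case expression burdens the cells.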